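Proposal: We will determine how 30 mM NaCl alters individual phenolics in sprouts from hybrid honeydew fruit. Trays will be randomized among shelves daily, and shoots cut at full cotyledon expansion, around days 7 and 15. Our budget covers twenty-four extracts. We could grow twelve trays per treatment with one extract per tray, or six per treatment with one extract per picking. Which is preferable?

Review: Reviewers routinely query cabinet gradients, but your randomization answers that. My concern is that the first design buys replication by merging material that may behave in different ways. A combined signal shows only what remains after its contributors have diluted or offset each other, and replication merely makes that remainder more precise. A receptor that both stimulates and inhibits production of the messenger cAMP can look inactive, however tightly the replicates agree.

Your contributors are the two pickings. Salt can nearly double a flavonoid in early melon sprouts and barely move it in late ones, so a blend would suggest a middling response throughout. Late sprouts can also hold about four times the hydroxycinnamic acids. If salt increases their share, you could mistake delayed development for increased synthesis. The evidence covers few cultivars, so your own pattern has to be measured.

Please take the second design. Matching the visible stage does not match the chemistry, and the gap between cohorts can exceed the salt effect you seek. Sow enough for 0.1 g of dry shoots from each tray's smaller picking. Apply the same cotyledon criterion both times, counting and excluding overgrown sprouts, and freeze-dry the pickings apart. Analyze each compound with salt and cohort as crossed factors and tray as a random effect. Present treatment comparisons within cohorts, together with the proportion of dry mass that each supplies.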